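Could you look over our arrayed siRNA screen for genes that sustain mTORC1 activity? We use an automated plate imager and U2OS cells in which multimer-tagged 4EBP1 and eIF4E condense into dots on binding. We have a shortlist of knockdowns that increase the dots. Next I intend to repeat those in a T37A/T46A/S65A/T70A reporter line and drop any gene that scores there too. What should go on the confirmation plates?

Keep the genes that score in both lines. Your four-alanine reporter still gains dots when mTORC1 activity falls, so that filter could remove the very regulators you want. Additional phosphorylation sites are the likely reason, but they are unmapped, and a guess such as S83A is no dependable repair.

1. Most importantly, rebuild the always-on line with alanine at every serine and threonine of 4EBP1. Substituting alanines for the RAIP docking motif, residues 13–16, also produces constitutive dots, though it has had less testing.
2. Add Y54A/L59A, which disrupts eIF4E binding. Dots in this line point to aggregation that a saturated always-on line could conceal. Avoid relying on four aspartates, which leave a mild response at high expression.
3. Include a version that retains the four major sites but loses all other serines and threonines. It should behave like wild type if heavy mutation does not itself cause clustering.
4. Give every line vehicle or 50 nM Torin1 for about 12 hours, refining the conditions on wild type. Allow for a half-time near two hours in U2OS.
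5. Vary expression with an inducible promoter and compare matching fluorescence bins. In three replicates of about 50 cells, score the percentage with over ten dots, adjusting that cutoff to your imager's background. Expect roughly 70–90% for inhibited wild type. The always-on line passes only if it is equally high with and without drug.
6. Retest the knockdowns, then classify them by blotting endogenous phospho-S6K and phospho-4EBP1, since altered phosphatase activity can also change the dots. Slow reversal is no reason to exclude a hit, as dots can persist for hours after amino acid refeeding.

This advice rests on one cytosolic design in U2OS and 293T cells, and experience elsewhere is mixed. Put your existing mutant on the Torin1 plate to measure its response in your hands.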